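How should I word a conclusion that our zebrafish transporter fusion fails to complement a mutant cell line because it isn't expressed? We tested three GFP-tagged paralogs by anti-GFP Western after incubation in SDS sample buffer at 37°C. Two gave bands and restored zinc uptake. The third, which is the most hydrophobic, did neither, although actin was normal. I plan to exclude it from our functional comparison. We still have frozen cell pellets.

That conclusion could misclassify a protein that is present but does not restore uptake, and excluding it could discard a real difference between paralogs. Very hydrophobic proteins can disappear from blots after treatment at only 37°C, even when their relatives and actin are unaffected.

Test room-temperature preparation before writing the sentence. Go back to a frozen pellet, because the suspected cause, aggregation, may not reverse in your old sample. Digest the washed cells with DNase I, then add the same volume of room-temperature 2× Laemmli, ending at 2% SDS and 5% β-mercaptoethanol. Set half aside on the bench before putting the rest at 37°C. After about 45 minutes, load them equally beside similarly prepared untagged cells, and take a long exposure.

A specific band means that the paralog is expressed, although you should check localization before calling it inactive. Such recovery has little documentation and is not guaranteed. If both lanes stay empty, try immunofluorescence, vary extraction or transfer, and examine the construct and transcript. For now, write "expression was not confirmed."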